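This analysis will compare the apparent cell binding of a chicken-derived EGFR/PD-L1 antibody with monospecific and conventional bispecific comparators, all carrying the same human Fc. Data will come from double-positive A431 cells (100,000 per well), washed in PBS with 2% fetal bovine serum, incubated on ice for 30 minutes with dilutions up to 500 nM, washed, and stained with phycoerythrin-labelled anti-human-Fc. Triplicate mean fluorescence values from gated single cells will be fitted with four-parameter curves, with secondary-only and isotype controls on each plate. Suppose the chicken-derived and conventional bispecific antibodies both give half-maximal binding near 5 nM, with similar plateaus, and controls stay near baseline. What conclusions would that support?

The obvious reading is that the chicken-derived antibody binds A431 cells about as well as the conventional bispecific. Similar midpoints indicate similar apparent potency, and similar plateaus indicate roughly equal amounts of bound antibody, since the shared Fc makes detection comparable. Baseline controls argue against Fc-mediated or secondary-antibody binding, and the top concentration, 100 times the midpoint, should define the plateaus well.

What could undo this is antibody depletion. A431 cells carry roughly one to two million EGFR molecules each, so a well contains about 0.2 to 0.3 pmol of receptor. If the cells captured most of the added antibody, any two tight binders would share a midpoint set by receptor number. In a typical 100 µL incubation, half occupancy would consume roughly 1 to 2 nM antibody, and less with bivalent binding. That would shift a 5 nM midpoint modestly without creating it. Depletion could dominate at around 25 µL, so staining will use at least 100 µL.

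Thirty minutes on ice may also fall short of equilibrium at low concentrations, and bivalent attachment adds avidity. Both antibodies face the same conditions, and the comparison is of apparent binding, so this is acceptable provided 5 nM is not reported as a dissociation constant. Likewise, EGFR greatly outnumbers PD-L1 on these cells and will supply most of the signal, so the curves do not by themselves demonstrate engagement of both targets.

The straightforward reading holds within that scope. The two bispecific antibodies show comparable, specific, saturable binding to A431 cells under these conditions, with apparent half-maximal values near 5 nM. The midpoint ratio will be reported with its confidence interval, alongside the monospecific curves.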